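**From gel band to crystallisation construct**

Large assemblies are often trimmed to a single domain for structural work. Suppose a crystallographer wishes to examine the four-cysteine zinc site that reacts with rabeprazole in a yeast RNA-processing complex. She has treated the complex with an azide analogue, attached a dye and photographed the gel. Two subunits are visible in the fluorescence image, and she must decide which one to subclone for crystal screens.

The customary procedure is to label, block the remaining thiols and pursue the brightest band. Its weakness is that the disulfide adduct can move before the block arrives. Surface cysteines, neighbouring subunits and ligands released as zinc leaves all attack it, so the crystallographer could subclone a protein that merely inherited the label.

The blocker must be there when labelling begins. Supply N-ethylmaleimide (NEM) simultaneously with 2 µM azide probe in 50 mM Tris, 150 mM NaCl, pH 7.5, omitting reductants and chelators. Allow just 10 minutes at room temperature, then proceed straight to copper-free click chemistry and non-reducing electrophoresis. Exposed thiols become capped, while those coordinating zinc largely resist NEM and still form the adduct.

Set the dose by running 0, 1, 10 and 50 mM NEM side by side, since the improvement has not been established across proteins. Use the least that yields a crisp, selective band, and confirm that a non-activatable thioether probe leaves it dark. Design the construct from that subunit. An easily alkylated zinc site is unsuitable for NEM pretreatment.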